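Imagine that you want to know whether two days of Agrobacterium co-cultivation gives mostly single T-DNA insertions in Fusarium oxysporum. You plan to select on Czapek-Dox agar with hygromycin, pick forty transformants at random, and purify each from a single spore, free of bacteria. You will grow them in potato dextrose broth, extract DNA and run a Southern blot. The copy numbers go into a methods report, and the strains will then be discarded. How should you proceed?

Start by asking what you will claim about these strains. With this fungus and this kind of selection, some transformants later grow poorly, or not at all, on the very minimal medium they were picked from. That matters when someone scores a trait, such as reduced disease, and assumes that selection has already excluded a nutritional explanation.

Here, though, you are only counting insertions. You draw no conclusion about nutrition or gene function, and the DNA comes from cultures in rich broth. A single insertion gives the same sort of band whether or not its owner needs a vitamin. So the ordinary procedure is the right one.

First, choose a probe within the T-DNA, such as part of the hygromycin resistance gene. Then choose a restriction enzyme that cuts once in the T-DNA, outside the probed region. Each fragment you detect will run from that site to the next site in the flanking genome, so separate insertions will usually give bands of different sizes.

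Next, digest similar amounts of each DNA to completion. Include the untransformed parent as a negative control and digested plasmid as a positive one. Separate the fragments on an agarose gel, transfer them to a membrane, hybridize and wash at high stringency.

Now count the bands in each lane. One junction band indicates one insertion. Several bands indicate several copies, and a band the length of the whole T-DNA suggests a head-to-tail repeat. Resolve ambiguous lanes with a second enzyme, just as you would on any such blot.

Finally, divide the number of single-copy transformants by the number you scored. Put that fraction in the report, together with its confidence interval and your co-cultivation conditions.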